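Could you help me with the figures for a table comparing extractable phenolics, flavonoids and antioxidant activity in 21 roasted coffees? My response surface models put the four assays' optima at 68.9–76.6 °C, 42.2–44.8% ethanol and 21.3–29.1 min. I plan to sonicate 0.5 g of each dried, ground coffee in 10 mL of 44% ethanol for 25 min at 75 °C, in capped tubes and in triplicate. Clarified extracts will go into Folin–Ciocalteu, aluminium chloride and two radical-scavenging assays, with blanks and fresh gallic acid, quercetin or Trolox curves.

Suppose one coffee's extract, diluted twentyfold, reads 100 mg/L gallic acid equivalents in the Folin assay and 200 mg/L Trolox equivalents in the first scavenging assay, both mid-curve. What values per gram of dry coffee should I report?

Report 40 mg gallic acid equivalents per gram of dry coffee for the Folin assay, and 80 mg Trolox equivalents per gram for the first scavenging assay. The latter is about 320 µmol/g if you prefer molar units, using 250.3 g/mol for Trolox.

For each assay, multiply the reading by the dilution factor and extraction volume, then divide by the dry mass. The Folin calculation is 100 mg/L × 20 × 0.010 L ÷ 0.5 g = 40 mg/g. The scavenging calculation is 200 mg/L × 20 × 0.010 L ÷ 0.5 g = 80 mg/g. Both readings are mid-curve, the capped tubes limit solvent loss, and the coffee is already dried, so no further correction is needed.

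Could one shared extraction understate the values compared with using each assay's own optimum? That would matter if the optima were far apart, but your conditions lie within about 6 °C, two percentage points of ethanol and four minutes of all four. Response surfaces are fairly flat near their maxima, so any loss should be small, and all 21 coffees receive the same treatment. The single extraction is appropriate.

Calculate each of the three extracts separately using its actual weighed mass, and tabulate the mean ± standard deviation. Give the extraction conditions in a footnote: 44% ethanol, 75 °C, 25 minutes of sonication and 20 mL of solvent per gram.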